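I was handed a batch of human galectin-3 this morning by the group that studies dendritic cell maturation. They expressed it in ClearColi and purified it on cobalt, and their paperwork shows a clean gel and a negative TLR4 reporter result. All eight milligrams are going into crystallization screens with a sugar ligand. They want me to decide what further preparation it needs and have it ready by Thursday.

I would worry if this were going onto innate immune cells, since ClearColi protein can stimulate them despite passing a TLR4 test. Then I would use polymyxin B resin and verify the outcome on CD14-rich monocytic reporters. But the whole batch is for crystallography, and nothing in a crystallization drop mounts an immune response. I can skip both steps. I will run the usual gel filtration to remove aggregates, pool the main peak, concentrate it, add the sugar and set up the trays.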